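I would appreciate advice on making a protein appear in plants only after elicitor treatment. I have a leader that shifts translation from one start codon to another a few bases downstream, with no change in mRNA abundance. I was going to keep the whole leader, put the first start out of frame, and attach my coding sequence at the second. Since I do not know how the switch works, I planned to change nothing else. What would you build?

I would keep the frameshift, give the first start a strong Kozak context (adenine-rich, with a purine at −3), and add about 15 nucleotides between the starts. Keep the total gap indivisible by three. Frameshifting alone lets ribosomes that overlook the first start make your protein at rest, and adding only the context or only the spacer may not silence it. Switching can tolerate a stronger first start and replacement of the native downstream sequence. That is known for only one leader, so immunoblot mock-treated and elicited plants to check yours.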